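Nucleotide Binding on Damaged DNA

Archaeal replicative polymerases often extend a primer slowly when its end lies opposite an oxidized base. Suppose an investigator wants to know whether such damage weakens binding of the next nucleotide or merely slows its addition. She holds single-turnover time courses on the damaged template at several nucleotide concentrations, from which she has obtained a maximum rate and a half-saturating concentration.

Product formation alone cannot settle this question. The half-saturating concentration, K½, equals the net Kd when binding equilibrates before chemistry and no further step depends on nucleotide concentration. A good hyperbolic fit does not establish the latter condition. Weak binding of a second, activating nucleotide could raise K½ by as much as an order of magnitude, and the damage would be wrongly blamed for poor affinity.

Binding is therefore measured in its own right. Enzyme bearing a functionally silent reporter of fingers closure is combined with excess damaged DNA whose primer is dideoxy-terminated. Nucleotide is titrated from far below K½, and fluorescence, corrected for dilution and inner-filter absorption, is fitted to F = F₀ + ΔF[N]/(Kd + [N]), where [N] is free nucleotide.

Stopped-flow series with blocked and extendable primers then reveal any effect of the missing hydroxyl. These are fitted globally with the titration and matched quench data, admitting an activated pathway only if necessary. Such activation has been inferred for just one polymerase and mismatch, so its relevance to lesions requires this test.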